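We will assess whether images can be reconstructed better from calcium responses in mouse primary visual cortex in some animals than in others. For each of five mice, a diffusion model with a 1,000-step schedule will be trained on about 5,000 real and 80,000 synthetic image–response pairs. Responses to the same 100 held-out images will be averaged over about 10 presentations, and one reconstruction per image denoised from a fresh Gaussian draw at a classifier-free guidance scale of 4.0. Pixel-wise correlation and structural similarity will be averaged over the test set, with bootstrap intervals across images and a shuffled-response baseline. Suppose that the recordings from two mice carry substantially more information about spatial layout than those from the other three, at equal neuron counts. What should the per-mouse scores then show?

A conditional diffusion model starts from noise and removes it step by step, using the neural response to steer towards compatible images. Whatever the response specifies is recovered fairly consistently, and whatever it leaves open is filled in from the model's knowledge of images in general. A weakly informative recording can therefore yield a convincing picture with its light and dark regions in the wrong places. Pixel-wise correlation is sensitive to that misplacement, while structural similarity also depends on local contrast and texture.

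Because each reconstruction comes from a single random draw, one might ask whether luck could reorder the mice. It can certainly change the score for one image, but the draws are independent, so averaging 100 images reduces that scatter about tenfold. As a rough illustration, a draw-to-draw standard deviation of 0.1 in correlation becomes 0.01 in the mean, and the bootstrap intervals already include this variation. It could swap two similar animals, but is unlikely to conceal a substantial difference in layout information. The test images, guidance scale and amount of training data are also the same for all five.

The two more informative mice should therefore have the highest mean scores and the largest margins over their shuffled baselines. The separation should be clearest in pixel-wise correlation, with structural similarity moving in the same direction, probably by less. The other three should score lower, though still above shuffled to the extent that their responses carry layout information. We will judge differences by bootstrapping paired scores on the same images, and will not rank animals whose differences fall within that uncertainty. A clear separation will be read as showing that those two recordings support better reconstruction of spatial layout.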